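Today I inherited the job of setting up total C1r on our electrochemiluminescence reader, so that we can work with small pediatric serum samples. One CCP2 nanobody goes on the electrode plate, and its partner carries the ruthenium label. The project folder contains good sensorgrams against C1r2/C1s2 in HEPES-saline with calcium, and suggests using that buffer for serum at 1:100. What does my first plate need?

Before thinking about sensitivity, I should ask what form the analyte takes. In these samples it will mostly be packed into C1 with C1s and C1q. The sensorgrams involved no C1q and only one nanobody at a time. If the full assembly blocks either site, as seems likely, no sandwich forms, and a better detector will not repair that.

I could calculate that C1 ought to separate at 1:100, but CCP2 nanobodies can miss serum C1r at that dilution even with no calcium added. I need to strip the calcium out. My diluent will be PBS plus 5 mM EDTA, 0.05% Tween-20 and 0.5% BSA, for every sample dilution and calibrator.

This approach has little validation behind it, so plate one will use spare pooled serum and purified C1r, each with and without chelator. A jump restricted to the pool would fit masking. I also want to see no further rise with more EDTA, consistent back-calculated values across dilutions, and background counts from C1s and C1r-depleted serum. Then I can use the children's samples.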